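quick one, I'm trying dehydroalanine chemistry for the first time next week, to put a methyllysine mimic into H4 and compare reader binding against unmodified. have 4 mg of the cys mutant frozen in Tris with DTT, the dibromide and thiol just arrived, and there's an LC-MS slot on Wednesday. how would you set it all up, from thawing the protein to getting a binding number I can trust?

Pilot 0.5 mg on Monday and Tuesday, so Wednesday's slot covers starting material, Dha and product. I'm assuming your dibromide is DBHDA.

1. Thaw, add guanidine to about 5 M and reduce with 10 mM fresh DTT for 30 minutes. Desalt into 50 mM phosphate, 5 M guanidine, pH 8, aiming for 1 to 2 mg/mL. Leftover DTT consumes the dibromide.
2. Add 50 to 100 equivalents of dibromide, freshly dissolved in DMF. Shake for 30 minutes at room temperature, then three hours at 37°C.
3. Desalt, save a sample and add thiol to 100 mM. Readjust to pH 8 to 8.5 and leave overnight at room temperature.
4. Desalt the MS samples into 0.1% formic acid. Expect minus 34 Da for Dha, then gains of 91, 105 or 119 for mono-, di- or trimethyl. Above 90% conversion, scale up. If the alkylated intermediate persists, incubate longer at 37°C.
5. Make your control from the same Dha batch with cysteamine, so both share the sulfur and mixed stereochemistry. Include wild type too.
6. Measure by BLI with lightly biotinylated H4, titrating reader from a tenth to ten times the expected Kd. Use 150 mM salt, BSA, 0.05% Tween and reference sensors, since histones are sticky.

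Run triplicates with a genuine methyllysine peptide as positive control, and report an apparent Kd, because mimics often bind more weakly.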